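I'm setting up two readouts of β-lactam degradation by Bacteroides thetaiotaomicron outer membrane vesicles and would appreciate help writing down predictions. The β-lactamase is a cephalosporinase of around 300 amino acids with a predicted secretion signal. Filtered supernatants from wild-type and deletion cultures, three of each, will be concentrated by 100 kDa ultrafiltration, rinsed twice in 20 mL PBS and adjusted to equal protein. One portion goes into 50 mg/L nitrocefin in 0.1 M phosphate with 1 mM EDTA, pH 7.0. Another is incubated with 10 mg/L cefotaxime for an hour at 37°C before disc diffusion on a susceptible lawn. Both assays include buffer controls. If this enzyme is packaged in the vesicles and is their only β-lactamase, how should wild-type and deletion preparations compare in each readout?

If these assays misled you despite good controls, the likeliest unseen step would be free enzyme being credited to vesicles, since the deletion removes both forms. A protein of roughly 33 kDa should largely pass through a 100 kDa membrane, however, and two large rinses should leave little soluble carryover. Enzyme could also detach during incubation, but extensive release in mild buffer is unlikely. Even then, it would have arrived with the vesicles and would hydrolyse the same substrates, so the comparison would stand.

Working back from an unchanged inhibition zone, the other possibility is that cefotaxime turnover is too slow. It is a poorer substrate than nitrocefin for many β-lactamases, but 10 mg/L is only about 22 μM, and concentrated cephalosporinase has an hour to act. Substantial loss is likely unless you use very little material.

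Wild-type vesicles should therefore turn nitrocefin from yellow to red, with absorbance rising at 486 nm, while deletion vesicles stay near the buffer rate. Cefotaxime incubated with wild-type vesicles should give a smaller inhibition zone or none, while the deletion sample should give the same zone as cefotaxime incubated in buffer.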